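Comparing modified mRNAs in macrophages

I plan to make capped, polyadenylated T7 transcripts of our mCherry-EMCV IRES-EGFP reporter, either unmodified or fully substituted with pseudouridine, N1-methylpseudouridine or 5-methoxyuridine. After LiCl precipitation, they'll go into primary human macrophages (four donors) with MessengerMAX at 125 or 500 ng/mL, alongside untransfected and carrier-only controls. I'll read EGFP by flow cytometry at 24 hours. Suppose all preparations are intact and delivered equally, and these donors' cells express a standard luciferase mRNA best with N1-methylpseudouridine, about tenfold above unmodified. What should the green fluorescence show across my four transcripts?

Follow your transcript from the polymerase to the green signal. T7 puts the modified base at every uridine position, including throughout the IRES. LiCl recovers the RNA along with any double-stranded by-products, and we are assuming equal integrity and delivery. In the cytosol, the unmodified preparation will provoke the most interferon, translational inhibition and decay, which probably explains much of your tenfold luciferase advantage.

That advantage could shift with coding sequence, because uridine content and codon context differ between reporters. I would expect this to change its size or swap close neighbours, but it is unlikely by itself to reverse a tenfold lead.

The route divides at ribosome loading. Ribosomes entering at the cap make mCherry and leave at its stop codon, with very few continuing to EGFP. Green protein requires separate initiation at the EMCV IRES, which must fold precisely and bind eIF4G, eIF4A and accessory proteins. Replacing every uridine changes its pairing, stacking and protein contacts. Full pseudouridine or N1-methylpseudouridine substitution largely disables this IRES, and I expect 5-methoxyuridine to do so too, though with less certainty. Even if the whole tenfold benefit carried over, the IRES would need to retain roughly a tenth of its activity just to break even, and it will probably retain less. Both fluorescent proteins have time to mature by 24 hours, so the cytometer should reflect that initiation defect.

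I therefore expect the unmodified transcript to give the most green, possibly only a modest signal, with all three modified versions at or near carrier-only autofluorescence. Read mCherry in the same cells: it should be strong with N1-methylpseudouridine, and red cells lacking green would point to IRES failure. To compare the modifications for ordinary expression, use mCherry, a cap-driven EGFP transcript, or an mCherry-2A-EGFP construct.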